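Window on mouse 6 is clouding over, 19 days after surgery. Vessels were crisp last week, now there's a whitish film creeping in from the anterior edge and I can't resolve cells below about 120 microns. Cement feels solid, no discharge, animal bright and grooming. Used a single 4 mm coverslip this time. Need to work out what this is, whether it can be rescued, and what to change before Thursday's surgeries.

This is most likely dural thickening or fibrous regrowth, possibly with new bone behind it. The timing and spread from one edge fit, and a single coverslip leaves a gap for tissue to fill. Infection is less likely in a bright animal without discharge.

Look under the dissecting scope today and take a z-stack across the edge. Fibrous tissue looks like a veil, often with fine new vessels, and shows wavy collagen in second harmonic imaging. Bone is more opaque, with a sharp front continuous with the skull and small cell cavities. Check for bubbles or fluid too, since solid cement can still leak. Yellowish material, swelling or weight loss would warrant a same-day call to the vet.

Clouding that starts this late rarely clears, and anti-inflammatories won't remove established tissue. Collect what you can from the posterior region now and photograph it every two days. If it keeps advancing and the mouse is valuable, replace the window within a week or so, provided your protocol allows it. Drill away the cement, lift the glass under saline, peel off the regrowth and fit a plug. Expect some risk of bleeding and recurrence. Otherwise, I'd retire this mouse from imaging.

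For Thursday, use a stacked window: two 3 mm number 1 coverslips bonded to a 5 mm one with UV-curing optical adhesive, or 4 mm on 5 mm if you need the area. Cut the craniotomy to fit snugly, so the plug rests lightly on the dura and the rim sits on bone. Thin the surrounding skull so it seats flat, and drop one layer if vessels blanch. Drill intermittently with saline cooling, keep the dura intact, clear all bone dust and let bleeding stop completely before sealing. Dexamethasone at about 2 mg/kg before surgery is common, if approved.

Make the plugs and spares by Wednesday so they are fully cured and disinfected, and check any other mice with single coverslips now.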